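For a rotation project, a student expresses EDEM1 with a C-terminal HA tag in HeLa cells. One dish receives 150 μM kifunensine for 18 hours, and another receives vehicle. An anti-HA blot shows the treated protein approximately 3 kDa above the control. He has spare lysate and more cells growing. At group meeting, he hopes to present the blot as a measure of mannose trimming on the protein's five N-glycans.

Question 1. Does a 3 kDa increase identify retained mannose?

Answer. It does not. Five glycans with one to four additional mannoses apiece gain 5 × (1 to 4) × 162 Da, or 0.8–3.2 kDa. However, EDEM1 undergoes slow signal cleavage, and leaving 20–40 residues in place adds about 2–4 kDa. His tag detects both the cleaved and uncleaved forms, so either change could move the band this far. Indeed, after lengthy kifunensine exposure, even deglycosylated EDEM1 can trail its control. Support for this is narrow and may not carry over to endogenous protein or short incubations.

Question 2. Which experiment should come first, and how is it read?

Answer. He should denature the two lysates and prepare each with and without PNGase F. All four samples belong on the same gel, with the digests together. Longer digestion with extra enzyme helps confirm that the reaction is complete.

A gap that closes is attributable to N-glycans. A gap that stays open requires an additional cause, and the glycan portion is approximately the original gap minus the remaining one. Were 2 kDa to remain, only about 1 kDa would be glycan. Until he has this blot, he should report slower migration and mention both possible causes.

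Question 3. How should he pursue a remaining gap?

Answer. He should prepare microsomes from both conditions, hold them on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, and ultracentrifuge them through a sucrose cushion. Released calreticulin and pelleted calnexin show that the separation worked. If treatment preserves a signal anchor, the pelleted fraction of EDEM1 should rise.

Because aggregates sediment too, he must separately test solubility in 1% Triton X-100. Finally, he should look for the retained sequence by N-terminal mass spectrometry. Without such confirmation, delayed cleavage remains a hypothesis, as another modification could be responsible.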